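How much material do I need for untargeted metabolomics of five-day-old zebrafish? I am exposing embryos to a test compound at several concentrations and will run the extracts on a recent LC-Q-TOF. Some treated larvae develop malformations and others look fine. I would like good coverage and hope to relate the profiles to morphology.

Start with one larva per replicate. Score it, freeze-dry it, bead-mill it in 500 µL of 80% isopropanol and centrifuge. On a sensitive Q-TOF, that can deliver as many quality-filtered features as ten larvae. Combining animals would blur your malformed and normal fish, which can differ metabolically. Run 8–12 individuals per condition, including both kinds, and pool spare controls only for quality control.

Experience elsewhere is mixed, so test one, two and ten larvae on your instrument first. Switch to pools only if singles clearly miss features or metabolites you need.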